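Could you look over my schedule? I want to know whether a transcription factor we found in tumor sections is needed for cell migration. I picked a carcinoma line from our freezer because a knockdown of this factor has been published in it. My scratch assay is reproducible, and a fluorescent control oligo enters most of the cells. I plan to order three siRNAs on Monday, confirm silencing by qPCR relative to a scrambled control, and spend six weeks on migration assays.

Your only evidence that these cells make the factor is that someone reported silencing it. A line can have a published knockdown and almost none of the transcript, in which case siRNA will probably do nothing or act through other genes. Your qPCR could miss this, because it sets the control to one however faint the signal is. Hold the order until you have established abundance.

1. Download untreated or vehicle controls from several RNA-seq studies of this line. Prefer unrelated projects, whose tables were not selected for a result about your factor. Flag treated controls and doubtful cell identities.
2. For each sample, calculate parts per million as 1,000,000 × the gene's value / the protein-coding total. Do the same for TBP, a modestly expressed housekeeping gene. Compare orders of magnitude, since counts, FPKM and TPM treat gene length differently. Trust a zero only where genes like TBP are well detected.
3. If the factor is consistently below about one part per million, treat it as probably unexpressed and change the plan. This is the decision that matters most, and agreement between datasets outweighs one functional paper.
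4. Test your stock and other candidates by intron-spanning qPCR, with positive, no-reverse-transcriptase and no-template controls. Calculate 2^−(Ct target − Ct TBP). A raw Ct in the mid-thirties, or five or more cycles behind TBP, is an approximate warning. Check protein with an antibody validated on positive and negative lysates.
5. Schedule migration assays only in a line with clear expression. Alternatively, overexpress the factor in a negative line against empty vector, which tests whether it can drive migration but not whether it is normally needed.
6. Confirm any knockdown phenotype through protein loss, agreement between independent siRNAs and rescue with an siRNA-resistant construct.

Low public values would not disprove the paper. Stocks differ, some rare transcripts function, and stimuli can induce genes. Convincing expression under your own assay conditions takes precedence.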